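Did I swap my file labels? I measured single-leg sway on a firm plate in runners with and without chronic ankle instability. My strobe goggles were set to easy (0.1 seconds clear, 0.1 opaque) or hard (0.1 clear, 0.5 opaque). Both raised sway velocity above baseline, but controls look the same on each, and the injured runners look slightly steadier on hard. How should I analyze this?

Your labels may be fine. Calculate occlusion as opaque / (clear + opaque) and frequency as 1 / (clear + opaque). "Easy" is 50% at 5 Hz, while "hard" is 83% at 1.7 Hz. Darker also means slower, so these aren't ordered doses. Healthy sway usually flattens by about half occlusion, and unstable ankles may fare worse with faster flicker. Treat settings as categories and test the group-by-setting interaction two-sided. The reversal isn't well established, so check trial order: if "hard" always came last, practice could explain it.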